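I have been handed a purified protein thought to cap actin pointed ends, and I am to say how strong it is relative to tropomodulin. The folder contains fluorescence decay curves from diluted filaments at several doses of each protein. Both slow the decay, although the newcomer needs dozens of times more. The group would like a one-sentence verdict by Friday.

Ordinarily I would rank them by those midpoints, but that tests only how well they retain subunits. A capper may block incoming monomers at roughly a hundredth of that dose, enough to reverse the ranking. The evidence covers one family, so I must check ours.

I will titrate both proteins upward from low nanomolar on seeds with capped barbed ends, add 2 µM pyrene actin, and normalize initial slopes to untreated seeds. The concentration giving half the maximal inhibition is the apparent dissociation constant. Friday's sentence will rank growth inhibition and protection from shrinkage separately.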